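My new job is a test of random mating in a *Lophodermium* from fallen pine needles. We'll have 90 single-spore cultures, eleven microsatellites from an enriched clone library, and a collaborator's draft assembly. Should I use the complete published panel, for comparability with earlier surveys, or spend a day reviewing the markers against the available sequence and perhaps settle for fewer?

The panel is a list of fragments picked blind, and nothing about such a list guarantees that each entry is a different thing. If one thing is entered under two names, any test of independence will find that the two go together.

A clone library can yield the same chromosomal region twice. Both markers would then be inherited as a unit, while my permutations scattered them separately. The index r̄d would err upward, and I could report clonality in a fungus that outcrosses freely. Discarding duplicate isolates wouldn't help, because the duplication would be inside every genotype.

I don't know that this panel has the fault, but publication doesn't exclude it. In the *Lecanosticta acicola* set, MD11 is nested in MD1 and MD6 overlaps MD10, leaving at most eight independent loci out of ten.

So I'll spend the day. I'll align the primers to the draft, group any nested, overlapping or adjacent markers, and retain the most reliably scored of each group, remembering that separate contigs may still be linked. Only then will I define genotypes, clone-correct and run 999 permutations.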